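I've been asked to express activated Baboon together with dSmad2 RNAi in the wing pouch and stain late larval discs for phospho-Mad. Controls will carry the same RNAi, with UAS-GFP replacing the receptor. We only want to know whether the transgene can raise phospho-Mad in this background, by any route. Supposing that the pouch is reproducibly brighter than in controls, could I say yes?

Gal4 dilution needn't trouble me, since both genotypes carry two UAS constructs. I do notice that I'm introducing a second consumer of a fixed supply, which can leave the first one short. Excess Baboon probably takes the co-receptor Punt from Thickveins, and in otherwise normal discs it lowers phospho-Mad despite raising it in cultured cells.

That competition may well occur here too. My stain will show whatever endogenous signal remains plus whatever the transgene adds, so a flat or reduced total would be ambiguous.

But I'm supposing an increase, and depriving Thickveins of Punt subtracts signal. It could hide a gain, but couldn't manufacture one. I'll run the two genotypes as planned and, if the pouch is brighter, conclude that activated Baboon can raise phospho-Mad when dSmad2 is depleted.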